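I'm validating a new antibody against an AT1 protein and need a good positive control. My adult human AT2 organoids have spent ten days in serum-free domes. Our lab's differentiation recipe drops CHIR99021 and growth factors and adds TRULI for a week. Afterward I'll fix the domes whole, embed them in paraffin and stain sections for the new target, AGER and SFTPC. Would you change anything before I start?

Go ahead with your recipe. Removing growth signals during LATS inhibition causes trouble when adult organoids must yield living single cells, because they can turn compact and fragile and resist digestion. For that purpose, you would add TRULI to complete expansion medium. Your domes are fixed whole, however, so no cell has to survive dissociation. Withdrawal gives strong AT1 markers and loss of SFTPC staining, which suits a positive control. Section undifferentiated organoids alongside them, include a slide without primary antibody, and check that the new signal appears in AGER-positive cells.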